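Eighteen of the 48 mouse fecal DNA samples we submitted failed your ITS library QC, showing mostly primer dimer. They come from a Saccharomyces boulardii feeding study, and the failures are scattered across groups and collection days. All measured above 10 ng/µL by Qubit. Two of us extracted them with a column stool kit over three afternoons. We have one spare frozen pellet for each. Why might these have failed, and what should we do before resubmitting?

My best bet is too little fungal template. Qubit measures total DNA, which in stool is mostly bacterial, and primer dimer dominates when there is little to amplify. With failures scattered across groups, I would first suspect uneven yeast lysis, since many column kits open yeast poorly without vigorous bead beating. Sort the failures by operator and afternoon, and compare what each of you did.

PCR inhibitors, including residual wash ethanol, come next. Some samples may also contain very little yeast, particularly from controls, baseline or washout, because S. boulardii clears within days.

Before using the spares, run ITS or Saccharomyces qPCR on a few failed and passing extracts, neat, diluted tenfold and spiked with yeast DNA. Improvement on dilution or a delayed spike means inhibition, so dilute or clean up those extracts. A normal spike with little native signal means low template.

For low template, extract again with 0.5 mm zirconia beads, using three 60-second cycles with cooling between them. Try this first on ordinary stool spiked with S. boulardii, and include a blank. Changing lysis shifts community profiles, so ideally repeat all 48 if material allows.

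Confirm a product before resubmitting, allowing for the long Saccharomyces amplicon. Report samples that remain negative as below detection. If you mainly need S. boulardii abundance, qPCR will serve better than sequencing.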